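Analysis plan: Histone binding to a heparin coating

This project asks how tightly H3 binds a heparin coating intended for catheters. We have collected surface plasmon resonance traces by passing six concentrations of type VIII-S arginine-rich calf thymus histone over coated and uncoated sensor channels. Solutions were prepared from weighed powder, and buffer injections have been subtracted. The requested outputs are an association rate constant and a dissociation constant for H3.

The analyte is type VIII-S, a fraction likely to be dominated by H4 and H2 variants, with H3 in the minority. The sensor responds to whichever proteins bind, so these traces cannot yield H3 constants. We will present them as binding of mixed core histones, in mg/L with the lot identified, and obtain the constants from new injections of individually purified H3. Because variation between lots is unknown, we will establish our powder's makeup by LC-MS/MS and confirm it on a 15% SDS-PAGE gel beside purified standards.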